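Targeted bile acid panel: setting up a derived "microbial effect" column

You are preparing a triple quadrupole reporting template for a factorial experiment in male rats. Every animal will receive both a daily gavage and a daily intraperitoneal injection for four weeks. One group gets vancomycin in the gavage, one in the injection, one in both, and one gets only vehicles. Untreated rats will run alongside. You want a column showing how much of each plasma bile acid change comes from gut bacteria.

The usual first attempt is to define the column as the oral effect minus the injected effect. Leave it empty until you have tested the injected group. In male rats, weeks of intraperitoneal vancomycin reduce plasma secondary bile acids and hippuric acid, reproducing part of the oral pattern. It has not been determined whether this happens through bacteria or the host. A bacterial effect shared by both routes would cancel in your column, and neither matched handling nor a precise instrument would restore it.

1. Collect feces from the injection-only and double-vehicle groups before the first dose and at about one week. Rats receiving the drug by gavage cannot tell you where injected drug goes.
2. Measure vancomycin in these samples. Add fecal bile acids or 16S sequencing if possible. Do not use sequencing alone, since an antibiotic can change plasma markers with little movement in 16S profiles.
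3. Convert plasma results to log10(value / median of untreated rats from the same study and day). Fit treatment group and day as fixed effects and animal as random. Contrast each single-route group with the double-vehicle group, which matches the handling of both.
4. Inspect the taurine-conjugated primary bile acids together. A rise suggests gut exposure, but flat values do not clear the injected group. Cholic and taurocholic acid vary too widely among controls for either to be used alone.
5. If feces contain drug or show a bacterial shift, reject this baseline. Try another route and put it through the same fecal tests.
6. If neither appears, fill the column provisionally. Repeat the fecal tests at the last dose, and investigate host causes, including kidney injury.

If fecal testing is unavailable, delete the derived column and export two others: oral drug versus vehicle, and injected drug versus vehicle.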